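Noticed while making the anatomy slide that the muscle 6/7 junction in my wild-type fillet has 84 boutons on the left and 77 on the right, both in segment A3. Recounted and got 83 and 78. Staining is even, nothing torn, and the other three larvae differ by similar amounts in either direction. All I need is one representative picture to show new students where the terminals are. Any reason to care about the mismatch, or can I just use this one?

Just use it. A difference of five to seven boutons out of about 80 is ordinary left-right variation, since each junction grows on its own and the two sides aren't exact copies. Your recounts agree to within one, and the other larvae differ in both directions, so nothing suggests a problem with the prep or your counting.

Pick whichever side shows the branches most clearly, label muscles 6 and 7, and add a scale bar and an anterior marker. If you can see both Ib and Is boutons, point out one of each, as new students often overlook the small ones.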